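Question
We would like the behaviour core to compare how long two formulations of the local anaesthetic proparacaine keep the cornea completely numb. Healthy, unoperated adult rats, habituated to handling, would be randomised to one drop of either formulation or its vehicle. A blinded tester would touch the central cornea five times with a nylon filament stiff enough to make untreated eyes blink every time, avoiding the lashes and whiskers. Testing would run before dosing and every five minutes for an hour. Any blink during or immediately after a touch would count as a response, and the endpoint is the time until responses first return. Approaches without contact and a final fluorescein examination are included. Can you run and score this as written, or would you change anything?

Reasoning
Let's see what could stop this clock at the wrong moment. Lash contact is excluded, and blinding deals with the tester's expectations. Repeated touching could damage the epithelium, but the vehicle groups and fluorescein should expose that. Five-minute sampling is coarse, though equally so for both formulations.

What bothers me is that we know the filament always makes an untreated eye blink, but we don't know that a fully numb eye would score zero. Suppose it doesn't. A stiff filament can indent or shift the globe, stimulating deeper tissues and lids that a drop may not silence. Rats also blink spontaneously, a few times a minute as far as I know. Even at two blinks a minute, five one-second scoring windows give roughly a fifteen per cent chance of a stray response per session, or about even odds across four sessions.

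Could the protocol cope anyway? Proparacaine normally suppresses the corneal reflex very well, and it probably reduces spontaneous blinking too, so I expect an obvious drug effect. That also changes my rough sum, which used an untreated eye's blink rate and a full second per touch. A reflex blink follows a brief touch within a fraction of a second, so both the rate and the window should be smaller. An occasional coincidence remains possible, but the same blinded scoring applies to both randomised groups, and your approaches without contact will show how much background there is.

What about pressure on the globe? The filament only has to be stiff enough to trigger a healthy cornea, which is among the most sensitive surfaces in the body. That takes very little force, so a central touch clear of lashes and whiskers is unlikely to excite deeper tissues.

Does it matter whether the blink comes during the touch or just after it? These are healthy, unoperated rats, with a reflex confirmed before dosing, so there is no reason to suspect abnormal nerves or tears. Whether contact or withdrawal provokes the blink, the cornea has felt something and is no longer completely numb. That is exactly your endpoint, and demanding several responses would measure a later stage of recovery.

I expect the design to give a sound comparison of the two formulations, and we can run and score it as written.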